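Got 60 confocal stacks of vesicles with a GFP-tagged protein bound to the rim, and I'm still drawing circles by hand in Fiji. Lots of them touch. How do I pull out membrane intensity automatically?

Use Cellpose to segment the vesicles, since it separates touching objects well. Run it slice by slice, on a lipid channel if you have one so that weak binders aren't missed, and keep each vesicle's widest section.

Import the outlines into Fiji as ROIs and use a macro to measure raw GFP in a band 3 to 5 pixels wide, centred on each rim. Exclude pixels near a neighbour's band, because contacts contain two membranes. Take the median of the remainder and subtract local background.

If the vesicles are very round, the Hough Circle Transform plugin is a good alternative entirely within Fiji. Either way, check the overlays and compare about 20 vesicles with your manual values before batching all 60 stacks.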